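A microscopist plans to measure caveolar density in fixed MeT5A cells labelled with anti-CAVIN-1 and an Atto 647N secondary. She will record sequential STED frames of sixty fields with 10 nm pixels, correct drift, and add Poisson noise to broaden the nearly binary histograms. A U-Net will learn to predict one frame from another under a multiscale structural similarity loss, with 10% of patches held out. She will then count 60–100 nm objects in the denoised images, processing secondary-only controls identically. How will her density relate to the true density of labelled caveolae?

Predicting one noisy frame from another recovers the mean signal when the noise is independent and the loss is squared error. Structural similarity has no such guarantee. It rewards matching local contrast, which in nearly binary frames is largely shot noise. The network can therefore gain by amplifying weak evidence, turning chance photon clusters into the puncta it has learned. Added Poisson noise supplies no information, and held-out patches reward the same behaviour. The size filter offers little protection because invented spots will resemble real ones.

The secondary-only control would correct this only if it produced false spots at the same rate. However, it lacks the diffuse signal from cytosolic and out-of-focus CAVIN-1. As a rough illustration, an 80 nm spot covers 50 pixels. Raising background from 0.02 to 0.06 photons per pixel raises the chance of finding at least five photons there from 0.4% to 18%. The control could look clean while stained cells acquire many false objects.

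Her density will most likely be too high, even after control subtraction, by an amount that needs measuring. She should retrain with squared error without added noise, then check counts against long summed acquisitions and structure-free simulations matched to the stained cells' background.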